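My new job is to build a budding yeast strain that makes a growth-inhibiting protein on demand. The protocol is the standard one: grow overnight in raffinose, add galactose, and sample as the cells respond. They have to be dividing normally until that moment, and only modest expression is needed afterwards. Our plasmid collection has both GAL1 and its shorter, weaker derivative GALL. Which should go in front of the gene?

I should start with single-copy, full-length GAL1. GALL sounds safer, being about 50-fold weaker when induced, yet it leaks more in raffinose. Its truncation splits the adjacent Gal4 sites needed for complete Gal80 repression, which is the probable cause. To confirm this in my strain, I will put a stable fluorescent reporter under each promoter at single copy, read both in raffinose, subtract reporter-free autofluorescence, and divide by the corrected induced GAL1 signal. Glucose or a degron would hide the difference. If GAL1 makes too much, I will try a shorter pulse.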